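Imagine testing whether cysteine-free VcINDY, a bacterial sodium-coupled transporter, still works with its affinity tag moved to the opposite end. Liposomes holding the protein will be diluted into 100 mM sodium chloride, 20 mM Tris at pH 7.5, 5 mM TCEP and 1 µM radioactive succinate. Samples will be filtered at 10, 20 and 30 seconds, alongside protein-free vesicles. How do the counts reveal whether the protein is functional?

Early counts follow C(t) = B + kAft, where B is background, k converts transport to counts, A is the amount of functional protein and f is the fraction of activity that the buffer allows. Subtracting B leaves a slope of kAf. For cysteine-free VcINDY in liposomes, 5 mM TCEP brings f to essentially zero, so the slope says nothing about A. Omitting TCEP, using 0.5 mM, or substituting 0.5 to 5 mM β-mercaptoethanol preserves full uptake. Prepare the vesicles and assay buffer without TCEP, then judge the retagged protein by its slope.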